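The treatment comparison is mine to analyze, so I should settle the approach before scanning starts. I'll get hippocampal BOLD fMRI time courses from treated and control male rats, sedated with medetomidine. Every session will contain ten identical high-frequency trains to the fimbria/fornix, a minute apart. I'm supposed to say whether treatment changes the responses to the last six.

My instinct is to average each group. But in this preparation the first response either lingers or ends quickly, and lingering sessions give larger late responses, even after baseline correction. An unequal mix could pass for a treatment effect.

So I'll hide the labels, overlay baseline-normalized traces from the stimulated dorsal hippocampus, and sort every session by whether it recovers before train two. I'll report counts per group. If the classes' late responses match closely in controls, I'll pool. If they differ, or I can't tell, I'll compare treatments within one class and, since that selection can introduce bias, show the pooled result too.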